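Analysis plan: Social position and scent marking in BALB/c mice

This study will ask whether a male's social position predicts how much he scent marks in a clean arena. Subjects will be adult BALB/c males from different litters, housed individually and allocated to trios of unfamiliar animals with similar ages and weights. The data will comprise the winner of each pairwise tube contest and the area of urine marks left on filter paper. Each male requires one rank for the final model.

Tube outcomes arise from whatever relationship two animals bring to the contest, together with chance. Separately housed strangers bring none, and the tube probably supplies too little territorial contact to create one. A week of contests alone could therefore leave us relating scent marks to unstable labels.

Each trio will first complete six supervised resident-intruder encounters, one in each home cage for every pair, lasting 30 to 60 minutes under dim red light. Our prespecified predictor of low rank will be A/(A+B), where A is the subject's defensive duration and B is his opponent's. Attacks and weight will not serve as proxies.

Tube testing will follow for at least seven days, with two daily round robins in reversed order. We will count consecutive repeated outcomes per pair, capped at three and reset to zero upon reversal. Trios will enter the marking analysis only after four round robins with identical ranks.

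Support comes from C57BL/6J males in one laboratory, with mixed findings elsewhere. We will therefore validate the procedure in BALB/c against coin-flip simulations and time-matched tube-only trios.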